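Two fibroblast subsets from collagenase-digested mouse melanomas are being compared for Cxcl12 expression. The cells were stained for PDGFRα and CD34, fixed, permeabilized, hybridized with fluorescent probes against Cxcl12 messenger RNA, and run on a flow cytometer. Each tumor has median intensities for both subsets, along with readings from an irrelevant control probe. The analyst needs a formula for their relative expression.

Fluorescence adds up from everything labeled, so measured intensity is approximately M = B + I + S, representing background, internal target and surface-bound target. With an antibody against CXCL12 protein, S can include chemokine captured from neighbors and must be measured separately on intact cells.

These probes detect messenger RNA, so captured chemokine contributes nothing. Hence S = 0 and I = M − B. Proceed with ordinary background subtraction, using each subset's own control. Relative expression is (M₁ − B₁) ÷ (M₂ − B₂), calculated within each tumor and summarized across mice.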